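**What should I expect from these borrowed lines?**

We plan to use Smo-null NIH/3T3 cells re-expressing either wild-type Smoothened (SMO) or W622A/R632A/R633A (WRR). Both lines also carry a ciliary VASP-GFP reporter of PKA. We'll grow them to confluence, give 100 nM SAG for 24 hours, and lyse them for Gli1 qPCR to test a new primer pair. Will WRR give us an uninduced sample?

**Best answer**

A mutant called "inactive" is worth questioning, because the word may hold for one readout and not another. WRR is such a case: it can lower ciliary phospho-VASP despite failing to activate transcription. The reason is unresolved, and labs' results are mixed, so anyone imaging the reporter should check its behaviour for themselves.

To be caught out, though, you'd have to infer one readout from the other. You are measuring transcription, the very thing WRR fails at. Whether its cilia stain brightly or dimly cannot change that answer.

So yes, expect Gli1 induction with wild type and little or none with WRR. Run your usual qPCR, normalise to a stable reference gene, and compare each line with its vehicle control. You need no phospho-VASP stain or extra mutant.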